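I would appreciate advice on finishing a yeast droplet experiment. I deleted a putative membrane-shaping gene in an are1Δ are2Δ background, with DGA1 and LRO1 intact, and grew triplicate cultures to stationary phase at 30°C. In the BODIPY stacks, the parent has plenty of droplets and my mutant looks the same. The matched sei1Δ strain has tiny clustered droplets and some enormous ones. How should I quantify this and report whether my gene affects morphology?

Go ahead with the stacks you have. Growth at 30°C can hide defects in dga1Δ lro1Δ yeast, which store only steryl esters and form few, small droplets. Those strains need 24 hours at 37°C to make even seipin loss obvious. Your cells retain Dga1 and Lro1 and store triacylglycerol, so seipin defects are strong at either temperature, and your control already shows one. There is no reason to regrow them warmer.

Make maximum projections, apply a consistent threshold and split touching droplets by watershed. Retain objects with circularity between 0.8 and 1.0, using the major axis of a fitted ellipse as the diameter. Look through the rejected objects so that you do not overlook clusters. Aim for about 1,500 droplets per genotype, and count droplets in at least 100 cells, including any with none.

Plot the complete distributions for each replicate. If your mutant tracks the parent while sei1Δ stands apart, report that the deletion has no detectable effect on triacylglycerol droplet morphology under these conditions.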